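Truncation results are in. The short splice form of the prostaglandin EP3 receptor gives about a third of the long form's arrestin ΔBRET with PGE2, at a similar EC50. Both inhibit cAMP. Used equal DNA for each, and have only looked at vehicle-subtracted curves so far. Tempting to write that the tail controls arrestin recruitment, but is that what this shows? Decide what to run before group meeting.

Not yet. So far I have a smaller agonist-induced BRET change with the short form. Equal DNA doesn't guarantee equal surface receptor, and neither a similar EC50 nor cAMP inhibition settles that, since amplified Gi signalling needs few receptors.

First I'll reopen the unsubtracted ratios and donor counts. EP3 isoforms differ in constitutive activity, so a higher short-form baseline could mean arrestin is already bound, leaving less for PGE2 to recruit, while a similar or lower one would argue against that.

The experiment to run is an expression titration, because lower surface expression is my leading alternative. I'll hold arrestin constant and try 0.25, 0.5, 1, 2 and 4 times the usual receptor DNA, balanced with empty vector. If the short form's baseline is high, I'll extend both series down to 0.1, 0.03, 0.01 and 0.003 times, since a narrow range could leave arrestin occupied throughout. A falling baseline with a growing PGE2 response would suggest that too much active receptor was masking recruitment. I'll follow vehicle and 10 µM PGE2 for 30 minutes to catch any transient peak, and measure surface receptor in parallel by intact-cell ELISA if there's an extracellular tag, or by radioligand binding. Total fluorescence is only a stopgap. If the responses converge at matched surface levels, expression explains the gap.

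If it persists, changing the tail may still have altered the distance or orientation of a C-terminal BRET tag. I'll check that using receptors without that tag, Rluc8-arrestin and a membrane-anchored acceptor. A deficit there too, with comparable baselines and over three independent transfections, would support a role for the tail.

For group meeting, I'll show the baselines and say, "The short isoform gives about a third of the arrestin ΔBRET at similar potency, with expression and tag geometry controls pending."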